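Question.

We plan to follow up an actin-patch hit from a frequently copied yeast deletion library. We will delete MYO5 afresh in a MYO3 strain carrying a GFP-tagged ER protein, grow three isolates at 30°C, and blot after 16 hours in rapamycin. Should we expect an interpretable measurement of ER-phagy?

Model answer. Remaking an old library mutant calls to mind how growth favours unburdened cells, as when gene-edited cells are overtaken by neighbours that probably received less toxic delivery reagent. For that to spoil this plan, the library's health would have to conceal a defect too severe for overnight treatment. This happens with end3Δ: the library strain is probably suppressed, and fresh knockouts die, requiring acute depletion and an early readout.

Here, however, Myo3 remains. Losing both type I myosins makes prolonged treatment unusable, but myo5Δ alone is mild enough to assay at 16 hours.

Expect an interpretable blot, and keep the standard endpoint. Divide free GFP by the sum of free and fused GFP, then normalize to wild type.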